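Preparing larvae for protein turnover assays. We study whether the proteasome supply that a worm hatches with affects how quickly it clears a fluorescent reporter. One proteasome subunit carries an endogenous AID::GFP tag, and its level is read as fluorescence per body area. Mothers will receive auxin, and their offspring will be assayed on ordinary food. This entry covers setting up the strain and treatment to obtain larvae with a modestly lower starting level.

1. Settle the TIR1 driver before optimizing auxin. Try *sun-1p* first, since it covers germline and early embryo. With *gld-1p*, hatchlings can keep normal levels despite 1 mM.
2. Start with 250 µM IAA for 24 hours from L4. This guidance comes from one ribosomal protein, so your subunit may differ.
3. Compare background-subtracted fluorescence per area at hatching with untreated, same-strain controls, because maternal treatment does not guarantee depleted offspring. If high doses do nothing, switch drivers.
4. Assay within hours and track GFP, as new synthesis may erase a small deficit during L1.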